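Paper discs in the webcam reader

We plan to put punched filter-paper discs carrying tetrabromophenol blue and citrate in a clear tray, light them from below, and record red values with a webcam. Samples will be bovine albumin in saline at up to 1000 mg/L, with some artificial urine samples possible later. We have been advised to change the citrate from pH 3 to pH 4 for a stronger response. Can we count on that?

Yes, for the saline samples. On backlit filter paper, pH 4 gives a red-channel calibration two to three times steeper than pH 3, at the cost of a slightly poorer linear fit. Artificial urine needs a separate recipe.

1. Adjust 250 mM citrate to pH 4. The pH is the choice that matters most, and keeping the conventional value would lose half or more of the available slope.

2. Deposit the buffer and 5–10 mM dye separately, and dry the discs. Use equal amounts on every disc so that differences in colour reflect the samples.

3. Keep to that buffer strength for saline. More citrate flattens the response, with 500 mM giving about half the slope of 10 mM, while the weakest buffer shortens the linear range. Recheck the pH choice after any large change in strength.

4. Include saline blanks and standards up to 1000 mg/L in each tray. Fix the sample volume, waiting time and webcam exposure so that standards and unknowns are comparable. Keep the lamp underneath, because the gain is not established for reflected light.

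5. Fit red value against concentration. Calculate each unknown as (reading − intercept)/slope, and dilute and repeat anything above the top standard, where the line cannot be relied on.

6. Make different discs for artificial urine, because it reads falsely high with 250 mM citrate at pH 4. Use 500 mM at pH 4, and no stronger, since linearity then declines. Alternatively, stay at pH 3. Both restore a saline-like slope.

7. Run known spikes with any artificial urine batch. The 500 mM recipe still leaves errors of up to about 40%, and accuracy at pH 3 has not been established. Report the batch if the spikes fall within the error your project allows, and measure it by another assay if they do not.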